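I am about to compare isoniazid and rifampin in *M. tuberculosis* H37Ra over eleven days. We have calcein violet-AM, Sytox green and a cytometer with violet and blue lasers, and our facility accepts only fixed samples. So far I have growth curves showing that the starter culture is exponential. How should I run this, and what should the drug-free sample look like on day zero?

Growing tubercle bacilli load calcein efficiently, and both dyes survive formaldehyde. Plan on about 90–95% calcein-only and 0–5% Sytox-only. Discounting to 60–70% for the envelope and fixative would let a bad gate or old culture pass as normal. The expectation comes from one laboratory's chemostat-derived H37Rv, so verify it for H37Ra in your medium, especially if it clumps.

1. Prepare unstained, single-stained, dual-stained untreated and dual-stained heat-killed controls.
2. Freshly dissolve one vial of calcein violet-AM in 25 µl DMSO. Use 0.5 µl per 100 µl of dilute culture, add Sytox to 0.2 µM, and leave for an hour in the dark at 37°C.
3. Spin at about 2,900 × g for two minutes. Resuspend in buffered 4% formaldehyde for 30 minutes, with no extra wash. Validate inactivation locally before anything leaves containment.
4. Collect calcein at 405 nm excitation through a 450/50 filter, and Sytox at 488 nm through 530/40.
5. Draw a double-negative polygon holding over 95% of unstained cells, and take the calcein threshold from it.
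6. Stretch the live polygon along the Sytox axis until it contains the whole live cluster of the dual-stained untreated sample. This step matters most, because quadrants from unstained cells can cut through healthy cells with background Sytox signal.
7. Enclose the heat-killed cells as dead, and call the remaining upper region double-positive.
8. Check spillover with the single stains, then confirm that mixtures with 0, 25, 50, 75 and 100% killed cells read accordingly.

If day zero looks low, inspect the gates and culture age first. Run an age-matched untreated flask throughout, since ageing alone can bring calcein-only down to around 60% by your last day, mostly through double-positives.

Finally, plate every time point. Isoniazid may raise Sytox within two to four days, whereas rifampin may need seven to eleven, and cells that cannot regrow can stay calcein-positive.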